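To find how much polymer coats a batch of carbon nanotubes, chemists heat it in oxygen and record the weight lost. With polyamine coatings, the answer comes out too high, probably because the tubes burn along with the polymer. Bare tubes withstand that temperature, so using them as a blank doesn't help.

Notice what is general here. Two things feed one number, and the obvious blank fails to reproduce the unwanted one. Now try a biological case.

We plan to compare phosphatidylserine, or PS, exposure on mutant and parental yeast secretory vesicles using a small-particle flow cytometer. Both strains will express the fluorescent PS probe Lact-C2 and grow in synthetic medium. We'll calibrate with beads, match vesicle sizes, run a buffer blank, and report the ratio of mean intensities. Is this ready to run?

We are again booking everything above a simple blank to one substance, which exaggerates it if the sample supplies anything else. Intensity is our lost weight. Buffer is our bare tube. And any vesicle fluorescence that needs no PS is our burning carbon. A mutant with almost no exposed PS could look mildly affected.

We have grounds for suspicion. In bulk measurements, PS-free vesicles from synthetic medium can be about two-thirds as bright as normal ones, with far less background in rich medium. That estimate rests on thin evidence, has no explanation, and may not carry over to a cytometer.

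So add a sample before you start. Take the parent with CHO1 deleted, so that it makes no PS, and express the same probe. Grow all three strains in one medium with 1 mM ethanolamine, and use identical instrument settings. If the background carries over, these vesicles should read well above buffer. Subtract their mean from both the mutant's and the parent's, and only then divide.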